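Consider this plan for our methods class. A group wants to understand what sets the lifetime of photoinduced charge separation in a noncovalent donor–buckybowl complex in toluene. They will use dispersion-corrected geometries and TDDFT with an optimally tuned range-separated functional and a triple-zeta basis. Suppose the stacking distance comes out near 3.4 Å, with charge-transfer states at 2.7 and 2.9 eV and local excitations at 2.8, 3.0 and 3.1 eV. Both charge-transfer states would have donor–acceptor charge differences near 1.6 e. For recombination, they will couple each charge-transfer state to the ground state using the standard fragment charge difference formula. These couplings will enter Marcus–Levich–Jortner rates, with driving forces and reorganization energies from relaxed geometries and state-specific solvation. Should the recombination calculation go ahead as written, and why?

The standard fragment charge difference formula assumes that two adiabatic states are mixtures of just two diabatic ones, here the ground state and a charge-transfer state. Let's see whether our numbers support that.

Moving one whole electron changes the donor–acceptor charge difference by 2 e. With a nearly neutral ground state, we have about 1.6/2 = 0.8, or 80%, charge-transfer character. The shortfall could reflect fragment partitioning at a 3.4 Å contact, or ground-state mixing, which the formula handles. But that much ground-state mixing is implausible across 2.7 eV in a noncovalent complex. Partitioning may contribute, but the states at 2.7 and 2.9 eV flank a local excitation at 2.8 eV, making local admixture the likelier cause.

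Could the large gap to the ground state protect us anyway? It doesn't prevent the excited states from mixing with each other. A local component brings its own transition charge difference, which can reinforce or cancel the small term we want, and the rate depends on the coupling squared. Results differ between groups, though, on whether such mixing substantially changes couplings to the ground state. Symmetry could forbid the mixing, but we have no reason to assume that for a donor free to slide on a bowl.

We might argue that the mixed state is what really recombines. However, relaxation and solvation, even in toluene, can shift these closely spaced levels enough to change its composition. We would risk pairing a coupling for one state with energies for another.

The remaining choices hold up. Tuned range separation addresses the usual underestimation of charge-transfer energies, and Marcus–Levich–Jortner theory includes the vibrational tunnelling needed in the inverted region. Neither repairs a contaminated coupling.

So we shouldn't run it quite as written. We should use multistate fragment charge difference at the relaxed charge-transfer geometries, including the ground state, both charge-transfer states and the three local excitations, and feed those couplings and matching diabatic energies into the rates. As a check, we should compare against the two-state values. We can be fairly confident that local mixing is present, though the size and direction of its effect on the lifetime remain uncertain.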